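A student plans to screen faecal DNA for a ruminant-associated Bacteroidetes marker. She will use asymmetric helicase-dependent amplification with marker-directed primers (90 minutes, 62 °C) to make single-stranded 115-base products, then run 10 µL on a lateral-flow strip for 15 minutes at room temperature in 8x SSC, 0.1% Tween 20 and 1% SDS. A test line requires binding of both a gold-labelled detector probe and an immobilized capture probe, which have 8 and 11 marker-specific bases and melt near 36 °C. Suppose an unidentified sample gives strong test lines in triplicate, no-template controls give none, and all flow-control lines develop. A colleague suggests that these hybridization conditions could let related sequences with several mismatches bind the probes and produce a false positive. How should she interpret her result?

I'll imagine being a related sequence in that faecal extract and ask what I must do to make a line. First I spend 90 minutes at 62 °C, where a helicase opens me and the marker primers must bind well enough to copy me. If I match poorly, I remain far too scarce to see. If I do get amplified, I emerge as a single strand and cool to room temperature in strong salt, which helps me pair with other DNA.

This is where the colleague's concern has some force, since high salt and low temperature can let long probes tolerate several mismatches. But these probes offer me only 8 and 11 specific bases, and even perfect partners melt near 36 °C, roughly 11 to 16 degrees above the room. In such short duplexes, one internal mismatch typically costs roughly ten degrees or more, and several leave almost no continuous helix. Extra salt might buy a few degrees if the quoted melting point doesn't already include it, but hardly enough to compensate. Multiple probes on a gold particle could help a marginal match, yet I must hold both detector and capture probe while liquid flows past for 15 minutes. With several mismatches, I let go and wash onward. A nearly identical relative with one terminal mismatch might stay, but that is a much narrower problem than the one proposed.

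Could I instead be a primer artefact? I would then be unlikely to carry both probe sites, and the blank no-template strips argue against that and against general reagent contamination.

I would have her score the sample as positive for the ruminant-associated Bacteroidetes marker, consistent with ruminant faecal material. Sequences with several probe mismatches are an unlikely explanation for strong lines, and the hybridization conditions need no change. The result is qualitative and carries the marker's usual host specificity.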